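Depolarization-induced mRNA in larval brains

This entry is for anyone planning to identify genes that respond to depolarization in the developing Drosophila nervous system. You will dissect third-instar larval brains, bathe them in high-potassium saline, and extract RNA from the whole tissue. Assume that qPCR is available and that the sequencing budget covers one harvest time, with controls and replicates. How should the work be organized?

Choose the harvest time with a small qPCR time course before making libraries. The hour that suits optogenetic or thermogenetic firing can be too short for KCl. In dissected adult brains, it gives mostly stress genes and only about twofold induction of hr38 and sr, whereas 90 minutes gives more genes and larger changes. That timing has not been established for larvae, so let the pilot decide.

1. Prepare saline containing, in mM, 108 NaCl, 5 KCl, 2 CaCl2, 8.2 MgCl2, 4 NaHCO3, 1 NaH2PO4, 5 trehalose, 10 sucrose and 5 HEPES, at pH 7.5 and 265 mOsm. Make a second batch with 28 mM NaCl and 85 mM KCl. Exchanging sodium for potassium keeps the osmolarity matched.
2. Start with 8–10 intact brains per condition from larvae of the same stage, so that developmental differences do not pass for induction.
3. Collect fresh brains, then collect from both buffers at 60 and 90 minutes. The incubated saline samples reveal changes caused by time in the dish.
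4. Measure hr38 and sr, and divide each normalized KCl value by its time-matched saline value. Choose 90 minutes if induction is greater then, or 60 if it is already as strong.
5. Resolve a failed pilot before spending on sequencing. If saline raises the markers equally, improve handling or stimulate living animals. If nothing rises, check the buffer and confirm depolarization.
6. Judge success against your saline controls. Even in adults, the longer KCl treatment leaves these markers short of their response to optogenetic or thermogenetic firing in living flies, so a modest rise need not mean failure.
7. Sequence KCl and saline samples from the chosen time, and retest candidates with a second stimulus to identify general activity responses. Keep genes that respond only to KCl on a separate list of possible stimulus-specific responses.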